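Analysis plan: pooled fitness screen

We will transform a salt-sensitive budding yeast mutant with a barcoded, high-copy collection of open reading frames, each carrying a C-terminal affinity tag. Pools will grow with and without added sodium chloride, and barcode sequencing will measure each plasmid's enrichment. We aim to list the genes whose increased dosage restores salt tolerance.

Each barcode count reflects the growth of cells making a tagged protein, so enrichment cannot separate dosage from an altered C-terminus. Tails make Sgv1 a suppressor in H3K36R yeast on caffeine, which warrants checking our hits.

We will translate each hit across its vector junction and record the added residues. We will then clone the full-length, untagged gene, with native promoter and 3′ UTR, into the same backbone and spot it beside the library plasmid and empty vector. Only comparable rescue will count as dosage suppression. Other hits will remain candidates, reported as tagged alleles.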